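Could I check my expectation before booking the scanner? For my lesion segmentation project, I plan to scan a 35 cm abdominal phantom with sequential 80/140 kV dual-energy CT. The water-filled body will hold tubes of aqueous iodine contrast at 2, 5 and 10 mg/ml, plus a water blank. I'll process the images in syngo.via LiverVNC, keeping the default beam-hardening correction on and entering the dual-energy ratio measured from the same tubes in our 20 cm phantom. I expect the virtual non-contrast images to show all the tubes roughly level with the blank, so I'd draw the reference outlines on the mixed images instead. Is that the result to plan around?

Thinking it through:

LiverVNC separates iodine from a baseline defined by fat and soft tissue, so the first question is whether aqueous tubes suit that model. Water lies close to this baseline, and any small offset should be shared by the tubes and the blank. There is no calcium or other dense solute to be mistaken for iodine. Sequential acquisition is vulnerable to movement and changing enhancement in patients, but neither applies to a stationary phantom with stable solutions.

The more serious candidate is transferring a ratio from 20 cm to 35 cm. A larger body hardens both beams and changes iodine enhancement, so a fixed ratio could leave a residual that grows with concentration. However, the software's beam-hardening correction is intended to account for object size, and it remains on. Entering a ratio already measured at the large size could risk compensating twice, whereas a smaller phantom is a sensible calibration. The match to the software's internal reference may still be imperfect.

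The scale of that error can be estimated. At 10 mg/ml, iodine contributes somewhat over 100 HU at 140 kV. With a ratio near two, a mismatch of 0.1 would leave roughly 10 to 15 HU in the strongest tube and only a few HU in the weakest. That is small beside the original enhancement and a poor basis for outlining. Noise at 80 kV through 35 cm of water will roughen the images, but with adequate tube current it should not shift the means greatly.

Yes, tubes roughly level with the blank are the result to plan around, with fairly good confidence, although a faint residual at 10 mg/ml would be unsurprising. The mixed images should retain about 40 to 50 HU of contrast even at 2 mg/ml, so booking the scanner and drawing the outlines there is reasonable.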